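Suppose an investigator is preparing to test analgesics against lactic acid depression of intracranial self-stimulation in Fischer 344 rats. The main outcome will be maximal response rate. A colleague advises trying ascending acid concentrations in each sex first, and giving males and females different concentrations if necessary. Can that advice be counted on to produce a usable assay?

Yes, choosing by sex can provide a drop in maximal rate for a drug to reverse in both sexes. Intraperitoneal acid at 1.8% lowers that rate in females only, while males show a similar drop at 5.4%, and possibly at less. Ketoprofen, 3 mg/kg subcutaneously 30 minutes before acid, counters the drop in both. Matching rates does not establish equal pain, however, and the frequency needed for half-maximal responding may still change differently.

A single untested concentration risks either leaving males unaffected or harming females. On limited evidence, 5.4% can suppress females for two weeks or more, so avoid it in them.

Because results differ between laboratories, check the concentrations locally. Once baselines are stable, give a few rats of each sex saline, 0.9% and 1.8% on successive test days, at 1 ml/kg. Step upward gradually only where needed, and require a return to the original baseline before each injection. Where one concentration depresses both sexes similarly, partially and reversibly, adopt it. Where none does, a reasonable course is to match the drops with separate concentrations and analyze each sex alone.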